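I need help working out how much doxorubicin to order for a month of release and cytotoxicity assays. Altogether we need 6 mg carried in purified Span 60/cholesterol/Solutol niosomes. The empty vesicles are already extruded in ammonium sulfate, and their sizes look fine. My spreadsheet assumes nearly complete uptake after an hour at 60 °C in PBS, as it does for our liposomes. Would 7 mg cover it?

No, and that incubation would waste most of it. Load at room temperature, since heat seems to exhaust these niosomes' gradient. Switch the external buffer to 0.1 M Tris, pH 9.0, just before adding drug, then wait about an hour with light excluded. PBS captures only around half as much. Even so, budget for roughly 50% entrapment, which means 12 mg plus purification losses. That estimate is lightly supported, so measure a pilot batch before ordering. Include vesicles with Tris on both sides, because part of your payload will associate without any gradient.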